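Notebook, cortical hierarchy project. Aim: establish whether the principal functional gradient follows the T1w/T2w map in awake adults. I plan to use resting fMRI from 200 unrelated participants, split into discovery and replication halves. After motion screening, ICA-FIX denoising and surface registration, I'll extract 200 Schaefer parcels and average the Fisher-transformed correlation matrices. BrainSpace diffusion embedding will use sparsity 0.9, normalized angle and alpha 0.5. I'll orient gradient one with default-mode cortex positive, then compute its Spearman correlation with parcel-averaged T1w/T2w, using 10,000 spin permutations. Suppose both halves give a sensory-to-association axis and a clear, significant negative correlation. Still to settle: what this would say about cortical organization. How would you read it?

Two smooth cortical maps can correlate by chance, because 200 parcels may amount to only a few dozen independent observations. Spin permutations address this by approximately preserving spatial structure while breaking alignment. Ten thousand rotations resolve probabilities down to about 0.0001, which is ample. Distortion from the spherical projection can make the test somewhat liberal, but that matters mainly for a marginal result.

Thresholding could also distort the embedding if it fragmented the network. A sparsity of 0.9 leaves about 20 connections per parcel, comparable to the roughly 30 parcels in a typical large functional network. The normalized angle kernel then compares these profiles and gives positive affinity even to those that do not overlap, so fragmentation is unlikely. The first two gradients can swap when their eigenvalues are close, but recovering the same sensory-to-association axis in two groups of 100 argues against that instability. The arbitrary sign is fixed independently of T1w/T2w, making the negative correlation interpretable.

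Resolution is adequate too. Parcels are roughly three centimetres across, enough to blur small areas while preserving an axis that unfolds over many centimetres. Shared artefacts deserve more thought, since they would recur in both halves. However, motion screening and ICA-FIX reduce the main functional contaminants, and smooth transmit-field bias is unlikely to create high T1w/T2w specifically in the separate visual, auditory and somatomotor territories.

The analysis should go ahead as planned. The result would show, with fairly high confidence, that group-level functional connectivity and cortical microstructure share a broad axis, running from sensory and motor regions with high T1w/T2w to association regions with low values. The risk that this correspondence is an artefact appears low. It is consistent with a cortical hierarchy, although T1w/T2w is an indirect index of myelin and spatial agreement does not show that either property causes the other.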